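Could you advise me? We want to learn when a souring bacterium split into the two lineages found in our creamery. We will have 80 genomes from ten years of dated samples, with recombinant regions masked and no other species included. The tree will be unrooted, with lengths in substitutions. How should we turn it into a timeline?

Your dates will hang on something you don't know, namely where the tree begins. Lock a guess into a model, and the adjustable quantities bend to accommodate it. Polymer physicists meet this when they assume that a flattening film cannot slide on its support: sliding gets reported as low viscosity, and the fit still looks good.

Your guess would be the root, and your branch durations would bend, shifting the split in a direction I can't predict.

So avoid root-to-tip regression rooting, as used by TreeTime or by rtt before node.dating. It ignores shared ancestry and can misplace the root even under a perfect clock. Estimate root and dates together in BactDating, treedater or LSD, with root search enabled, and run DiagnoDating's checks before quoting a year.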